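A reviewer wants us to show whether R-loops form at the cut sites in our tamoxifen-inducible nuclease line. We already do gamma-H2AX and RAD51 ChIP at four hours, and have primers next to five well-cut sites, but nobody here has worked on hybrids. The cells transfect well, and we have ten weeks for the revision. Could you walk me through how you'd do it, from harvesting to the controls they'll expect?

I'd do DRIP-qPCR at your four-hour time point, following Sanz and Chédin's 2019 Nature Protocols method. Allow three weeks for piloting and four for three biological replicates.

Harvest about five million unfixed cells per condition, with and without tamoxifen. Lyse overnight in SDS and proteinase K at 37°C, extract with phenol/chloroform, and gently spool the precipitated DNA. Avoid vortexing and RNase A. Digest overnight with a restriction cocktail that spares your amplicons, clean up, and treat half with RNase H while mock-treating the rest.

Save 10% as input, then incubate about 8 µg DNA with 10 µg S9.6 overnight at 4°C. Capture on protein A/G beads, wash three times, elute and purify for qPCR.

Report percent input at your five sites, an uncut locus, a positive such as RPL13A and a negative such as SNRPN, assuming human cells. Reviewers will expect tamoxifen-dependent signal abolished by RNase H. Add RNase H1 versus empty vector, transfected 24 to 48 hours beforehand, and confirm equal cutting by qPCR across the breaks.

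Resection can deplete input and block restriction digestion near breaks, so watch your input Cts. If the positive works but the cut sites are flat, try two hours and sites in transcribed genes, then fall back on crosslinked ChIP of tagged, inactive RNase H1, which may catch hybrids too unstable to survive extraction.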